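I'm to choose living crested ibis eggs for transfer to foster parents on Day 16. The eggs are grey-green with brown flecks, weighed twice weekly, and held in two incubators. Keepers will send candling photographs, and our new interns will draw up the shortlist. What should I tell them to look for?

They'll be judging through a patterned covering, and from a picture. Fine detail probably gets lost that way, so any rule that demands it turns "couldn't see" into "isn't there". Vessels, the obvious poultry criterion, are just such detail. If I require them, living embryos will be marked dead and lose their foster places. Nor can I count on blood rings to reveal the dead.

In ibis the best-supported cue is a coarser one, the air-cell boundary, which blurs as dead contents break down. I'll request photographs from both ends and supply Day 16 references of known status. At the blunt end, a sharp, smooth border will mean alive, a blurred one dead or infertile, and a poor picture unreadable. Missing vessels won't count against an egg. The cue hasn't been tested alone, so I'll pilot the sheet blind and have an experienced keeper recandle every reject.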